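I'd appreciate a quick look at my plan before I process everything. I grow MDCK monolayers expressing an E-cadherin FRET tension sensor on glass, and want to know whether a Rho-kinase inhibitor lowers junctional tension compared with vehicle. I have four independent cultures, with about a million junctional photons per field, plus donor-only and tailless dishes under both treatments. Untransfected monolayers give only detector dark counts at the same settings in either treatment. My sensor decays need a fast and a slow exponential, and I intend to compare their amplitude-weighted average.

Your untransfected monolayers are dark, so the fast component comes from the construct and belongs in your average. Averaging causes trouble in tissue, where short-lived autofluorescence mixes with donor emission and drags the result down. There, one estimates the fast lifetime across the field and leaves it out of the reported value. Your cells contribute no such light, and discarding that component could remove signal from donors undergoing strong FRET. Go ahead with your plan.

1. Segment junctions with the same rule in every dish, and pool their photons within each field. Your counts are ample for two free lifetimes.
2. Fit a1·exp(−t/τ1) + a2·exp(−t/τ2), convolved with the instrument response, by Poisson maximum likelihood. Include a constant for dark counts, use a consistent fitting window and inspect the residuals.
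3. Calculate τmean = (a1·τ1 + a2·τ2)/(a1 + a2). Process the reference dishes in the same way, using one exponential wherever that is sufficient.
4. Read your controls as usual. Donor-only should have the longest lifetime. Tailless should lie at cell contacts, read shorter than the vehicle-treated sensor and change little with the drug.
5. If you want efficiencies, use E = 1 − τmean(sensor)/τmean(donor-only). Amplitude weighting is the appropriate choice for this formula.
6. Average the fields to obtain one sensor value per treatment per culture. Take inhibitor minus vehicle within each culture, and report the mean of those four differences with its confidence interval.

A shorter sensor lifetime with the inhibitor means more FRET and therefore less tension across E-cadherin. It need not fall all the way to the tailless value, since some contractility may remain. Describe the outcome as a relative change in tension.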